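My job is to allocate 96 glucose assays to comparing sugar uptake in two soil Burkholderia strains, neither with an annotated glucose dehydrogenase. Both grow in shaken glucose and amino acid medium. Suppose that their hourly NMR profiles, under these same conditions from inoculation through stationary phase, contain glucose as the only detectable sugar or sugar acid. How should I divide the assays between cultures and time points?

Replication will help only if the loss I measure belongs to the process I name. An overlooked route inflates such figures, as when drink minus urine counts stool water as retained. In Burkholderia, that route can be gluconate left in the medium, whatever the annotation says, and consumption must then be taken from glucose plus gluconate.

But the product has to accumulate to matter. These profiles cover my strains and conditions throughout growth, and show neither gluconate nor 2-ketogluconate. The sum would simply equal the glucose.

I'll therefore use glucose loss as uptake. Five independent cultures per strain, sampled at eight times, take 80 assays, leaving 16 for standards and uninoculated medium. I'll fit one rate per culture and compare the strains on those.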